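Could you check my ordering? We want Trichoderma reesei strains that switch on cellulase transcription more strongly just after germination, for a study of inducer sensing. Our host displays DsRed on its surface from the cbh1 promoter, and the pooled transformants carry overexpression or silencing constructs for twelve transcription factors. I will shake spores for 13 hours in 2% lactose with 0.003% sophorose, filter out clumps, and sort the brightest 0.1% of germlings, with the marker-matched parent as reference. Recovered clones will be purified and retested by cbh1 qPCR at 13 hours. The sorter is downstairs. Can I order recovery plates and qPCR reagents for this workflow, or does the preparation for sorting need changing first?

The thing to settle is what, other than stronger cbh1 transcription, could put a germling in your brightest 0.1%. Clumps are the obvious candidate, because several germlings pass as one bright event, but you already filter them out. At 13 hours the germ tubes should generally still be short enough to sort, and purifying the recovered clones deals with any passenger spores or mixed nuclei.

Size and germination speed are more serious rivals. An early germinator has more surface and has had longer to accumulate DsRed, and a transcription factor construct could also improve secretion or display. Some such clones will probably come through. However, your retest measures native cbh1 RNA, which, normalised in the usual way, does not reward a larger surface or better export. These clones will mostly cost you some qPCR wells, and the marker-matched parent accounts for effects of the marker itself.

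You could also miss good strains if there were too little signal so early. DsRed needs time to mature and reach the surface, so brightness will lag behind transcription. That favours strains that respond early, which suits your purpose. Sophorose is a potent inducer at low concentration, and lactose supports induction without the strong repression that glucose would cause. Growing longer would add signal, but it would also produce hyphae that sort badly.

Finally, bright germlings need not become good cellulase producers as mature mycelium. That would matter in a production screen, but you want transcription just after germination, and you are selecting and confirming at that same stage with the endogenous gene as the final judge.

Yes, order the recovery plates and qPCR reagents, and keep the sorting preparation as you have described it. I am fairly confident that it will enrich for the early induction phenotype you want, provided your pool contains it, and your planned purification and 13-hour qPCR are the right way to confirm the hits.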